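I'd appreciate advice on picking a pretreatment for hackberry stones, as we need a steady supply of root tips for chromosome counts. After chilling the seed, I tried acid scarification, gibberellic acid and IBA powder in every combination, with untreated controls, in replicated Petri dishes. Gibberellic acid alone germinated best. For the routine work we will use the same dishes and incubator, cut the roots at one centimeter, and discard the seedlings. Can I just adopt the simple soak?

Yes. A dish ranking becomes doubtful when stony seed will later be sown in watered, draining soil. There, hormone may leach away, and scarification or other apparently useless steps may turn out to matter. Your roots will be harvested in the very dishes and incubator you screened in, so you have already tested your production conditions.

1. For each dish, tabulate the seeds that gave a usable root out of the seeds plated, by your normal harvest date.
2. Fit a binomial model with treatment as the predictor, allowing for extra variation among dishes if it is present.
3. Compare the individual combinations, with confidence intervals. If the soak beats untreated seed and nothing clearly beats the soak, adopt it and leave out the acid and powder.
4. Prepare a few slides to confirm that the roots contain enough dividing cells.
5. Divide the number of roots you need by the usable proportion to get the number of stones to plate, and add some spares.

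Keep the chilling, dose and moisture as they were. A pot experiment would add nothing to this decision.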